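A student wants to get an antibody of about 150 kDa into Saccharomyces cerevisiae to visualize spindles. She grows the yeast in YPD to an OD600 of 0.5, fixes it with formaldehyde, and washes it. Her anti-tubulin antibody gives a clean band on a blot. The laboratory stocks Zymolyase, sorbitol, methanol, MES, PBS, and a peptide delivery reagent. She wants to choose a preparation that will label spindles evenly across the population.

Living yeast can internalize very large proteins complexed with Xfect about as well with their walls as without them. Consider whether that applies here.

**1. When is digesting the wall unnecessary work?**

It is unnecessary during Xfect delivery into live S. cerevisiae or Candida utilis. Digestion makes those cells fragile without a demonstrated increase in uptake, so attention belongs on the suspension buffer and the age of the culture.

**2. Which detail decides this student's case?**

Her cells have been fixed. She cannot rely on uptake by living cells, and the antibody must diffuse to its target. Both the wall and the membrane obstruct that diffusion, so ordinary immunofluorescence preparation is correct.

**3. What should she do next?**

She should digest the walls with Zymolyase in buffered sorbitol, checking progress by phase contrast. She should then attach the cells to polylysine-coated slides, permeabilize them with cold methanol, block, and apply the primary and fluorescent secondary antibodies, washing after each. A sample lacking primary antibody will reveal nonspecific staining by the secondary.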